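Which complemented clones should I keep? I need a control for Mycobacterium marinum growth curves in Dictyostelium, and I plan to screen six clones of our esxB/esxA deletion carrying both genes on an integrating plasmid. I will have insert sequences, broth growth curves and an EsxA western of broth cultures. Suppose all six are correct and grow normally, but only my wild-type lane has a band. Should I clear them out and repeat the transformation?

Infect amoebae with those clones, beside wild type and the deletion parent, before throwing any away. This kind of complement can grow about as well as wild type in Dictyostelium with no EsxA visible on a broth blot that readily detects the wild-type protein. Nobody knows how often that happens, but selecting by band could cost you a working control.

Use GFP-labelled bacteria and check that starting loads are similar. Extracellular bacteria fluoresce too, so wash them off and suppress their growth with 5 µg/mL streptomycin and 5 U/mL penicillin. Follow the plate for 72 hours at 25°C, and compare fold change in fluorescence across independent experiments.

Also blot lysates and filtrates for both proteins, with long exposures, and report expression separately from growth.

If a clone grows only partway or like the mutant, low expression remains a possible cause. Recheck its construct and examine the envelope lipid PDIM by thin-layer chromatography, then try another clone if both pass. If it reproducibly beats the parent and approaches wild type, use it for your growth curves.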